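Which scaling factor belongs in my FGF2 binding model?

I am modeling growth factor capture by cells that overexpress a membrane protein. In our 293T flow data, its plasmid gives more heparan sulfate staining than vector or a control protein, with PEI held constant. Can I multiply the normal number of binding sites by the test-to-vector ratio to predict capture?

Not yet, because your denominator may not represent normal cells. PEI depletes surface heparan sulfate, and a protein that limits depletion can outscore both controls at constant PEI. Your model would turn retained sites into extra sites.

Measure the same plasmids again with both PEI and Lipofectamine, including untreated cells. Use the lipid ratio once you have shown that its vector control matches the untreated baseline. Exceeding that baseline with both reagents supports adding sites. Merely approaching it under PEI suggests protection and gives you no reason to raise the resting value.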